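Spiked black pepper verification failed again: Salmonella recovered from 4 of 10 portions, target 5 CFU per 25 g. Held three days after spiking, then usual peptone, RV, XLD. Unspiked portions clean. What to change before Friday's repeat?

The likeliest problem is die-off during the three-day hold. Four positives in ten suggests only about 0.5 recoverable cells per portion, whereas a true 5 CFU would leave under 1% empty by chance.

1. Fix the spike first. Broth-grown cells die quickly on drying, so spike just before enrichment if your protocol permits. If the hold is required, use a dry, stabilised inoculum and set the dose from an MPN after holding.

2. Check the delivered dose. Plate ten spike-sized aliquots on nonselective agar, since a nominal 5 CFU can easily be 1 or 2.

3. Reduce inhibition by the pepper. Try 25 g in 475 mL of peptone, or 225 mL of tryptic soy broth, as FDA BAM specifies. Adding tetrathionate and a second agar also helps against competing flora.

Before Friday if possible, or alongside the repeat, compare freshly spiked pepper at 1:10 and 1:20 with spiked broth alone, using five portions each. If all recover, the hold is responsible. Better recovery at 1:20 suggests inhibition, and failures without pepper point to the inoculum or media.

If you can run only one version, use a fresh, counted spike at 1:20. Whichever dilution you verify must then become your routine method for pepper.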